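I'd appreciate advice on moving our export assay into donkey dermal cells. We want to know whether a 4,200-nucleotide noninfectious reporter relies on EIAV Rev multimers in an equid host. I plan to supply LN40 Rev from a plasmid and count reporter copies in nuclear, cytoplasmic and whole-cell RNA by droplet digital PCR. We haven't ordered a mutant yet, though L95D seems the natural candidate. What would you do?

The Rev-dependent copies in your cytoplasmic fraction get there after Rev enters the nucleus, binds the RNA and recruits export machinery. A localization defect can therefore lower the count just as poor multimerization can. In human lines L95D has both defects, and it fails even on mat, a short RNA tolerant of weak multimerization. Its localization in donkey cells isn't established, so using it would mean first staining it beside wild type.

Since you're ordering anyway, choose E109K (LN40 numbering). It localizes normally in human cells, and its selective defect, supporting Mat while sharply reducing Gag-Pol, holds in donkey dermal cells.

Transfect your reporter and mat separately with E109K, wild type or empty vector, and keep all three RNA measurements. Longer transcripts suffer more with this mutant, but size alone won't predict yours.

If export is normal, record the question as unresolved, because E109K still self-associates somewhat. If your reporter drops below wild type by distinctly more than mat does, conclude that its export relies on multimerization.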